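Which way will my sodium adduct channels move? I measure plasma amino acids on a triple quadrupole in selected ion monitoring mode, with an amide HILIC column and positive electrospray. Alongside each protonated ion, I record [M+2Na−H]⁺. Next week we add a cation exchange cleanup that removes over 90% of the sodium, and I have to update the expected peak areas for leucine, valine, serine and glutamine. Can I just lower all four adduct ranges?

Best answer: First locate sodium by monitoring its formate cluster at m/z 226.95, then compare retention times. Polar amino acids eluting after that peak, probably your serine and glutamine, can give larger adduct areas after cleanup. Area scales roughly as recovery × ionization efficiency × adduct fraction. Removing sodium probably relieves enough suppression to outweigh the smaller fraction, while the remaining sodium still forms adducts. Expect a decrease for early, less polar leucine, and perhaps no change for valine. Evidence is limited, so set your ranges from matched extracts run with and without cleanup.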